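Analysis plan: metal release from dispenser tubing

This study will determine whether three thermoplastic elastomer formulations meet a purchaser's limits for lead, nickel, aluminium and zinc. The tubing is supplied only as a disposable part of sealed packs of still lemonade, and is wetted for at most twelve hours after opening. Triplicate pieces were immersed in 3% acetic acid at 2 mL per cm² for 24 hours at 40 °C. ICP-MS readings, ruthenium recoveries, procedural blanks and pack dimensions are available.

Conventional practice judges metal release from acid alone, which can mislead when an elastomer will contact dairy or alcoholic foods. Lead or nickel may then pass in acid yet fail in 50% ethanol. This tubing is confined to lemonade, an acidic, aqueous drink, so the conventional analysis applies and no ethanol series is required. The 24-hour exposure also covers the intended contact time.

Readings will be corrected for dilution using the ruthenium standard. Quantification limits will be derived from the procedural blanks, and lower readings will be reported as below those limits.

Concentration in use will be estimated as the measured concentration multiplied by the area-to-volume ratio in use, divided by 0.5 cm² per mL. Every element will be compared with its own limit, and borderline findings will be repeated on fresh tubing.

A formulation will pass if all four elements comply. Conclusions will apply to these particular formulations in acidic, aqueous foods for contact of up to one day.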